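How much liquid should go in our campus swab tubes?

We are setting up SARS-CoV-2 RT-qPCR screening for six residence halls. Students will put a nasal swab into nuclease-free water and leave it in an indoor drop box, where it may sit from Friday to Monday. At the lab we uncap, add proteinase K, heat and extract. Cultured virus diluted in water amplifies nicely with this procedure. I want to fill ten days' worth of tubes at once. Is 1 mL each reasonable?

Best answer: The volume is fine, but put the proteinase K in when you fill the tubes. Real swabs carry nasal RNases, which would have all weekend to work. Your clean virus control cannot reveal that loss.

You might expect dilute, unbuffered enzyme to go off, but it keeps in plain water at room temperature for a couple of weeks. Make each 1 mL with 20 µL of 20 mg/mL stock and 980 µL of nuclease-free water, giving 0.4 mg/mL. Skip the Tris, EDTA, Tween and DTT cocktail, which can shorten its life.

Have students swab straight into this, and process within three days. Heat the capped tubes at 37°C for 30 minutes and 75°C for 30 minutes, then extract. Nobody has to open an unheated sample, though you must treat everything as infectious until inactivation is validated on your equipment.

The stability evidence is limited, and any sensitivity gain over adding enzyme later is unmeasured. Repeat your control with pooled nasal fluid over a weekend at your warmest drop-box temperature, and validate with paired patient swabs before reporting.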